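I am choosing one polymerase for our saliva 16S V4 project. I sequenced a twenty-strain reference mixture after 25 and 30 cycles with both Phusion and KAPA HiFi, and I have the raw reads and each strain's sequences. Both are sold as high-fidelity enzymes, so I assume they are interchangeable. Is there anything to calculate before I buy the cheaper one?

Enzymes with similar fidelity can differ severalfold in chimera formation, because chimeras come from partial products priming on other templates. That difference matters because chimera callers catch only some, whereas denoising eliminates most miscopied bases.

Build all two-parent chimeras from your reference sequences. In each library, before chimera filtering, count reads with at least three fewer mismatches to a chimera than to their best single reference. Divide by total reads and multiply by 100. Prefer the enzyme and cycle number with the lowest percentage, provided denoised errors and yield from saliva are acceptable.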